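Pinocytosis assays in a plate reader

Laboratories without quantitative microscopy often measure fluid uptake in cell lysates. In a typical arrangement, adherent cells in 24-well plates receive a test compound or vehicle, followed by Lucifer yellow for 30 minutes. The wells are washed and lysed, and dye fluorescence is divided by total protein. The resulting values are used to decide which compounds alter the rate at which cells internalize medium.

A lysate contains only the dye that stayed. Cells may return a large fraction within minutes, so a compound that inhibits both internalization and return, as Latrunculin A can, may score as inactive despite halving entry.

The chief remedy is to cut labeling to about one minute. Time wells individually, stop with ice-cold washes, and subtract a blank labeled on ice. Recover sensitivity with more dye or a smaller lysis volume. Run 3-, 5- and 10-minute wells alongside, with equal total compound exposure.

A second plate measures return. Load untreated cells for two hours, wash, add dye-free medium with compound or vehicle, and rinse and lyse wells at close intervals over five minutes. If the initial fraction lost per minute is k, labeling for less than 0.2/k keeps the error within about 10%. Lengthy loading can understate k, and these timings derive from a single cell line, so confirm early linearity locally.

Low early uptake that approaches the control later, with slower return, indicates a double inhibition. Longer labeling remains suitable when uptake stays linear, return is unaffected, or accumulation itself is the question.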